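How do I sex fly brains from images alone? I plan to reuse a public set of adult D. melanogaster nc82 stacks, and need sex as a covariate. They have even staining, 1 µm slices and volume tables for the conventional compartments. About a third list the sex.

Best answer: Be wary of tables whose categories were drawn for another purpose. Lumping unlike things together can erase a strong pattern. Attentive mice, for instance, tend to switch choices after mistakes, but including spells when they mindlessly pick one side can hide or even reverse this.

Those volumes lump male-enlarged tissue with its ordinary neighbours, so they understate the difference and would leave many brains needlessly ambiguous.

Open the stacks themselves, where the protocerebral differences are obvious once learned and support virtually error-free calls. Use half the labelled brains to study the arch above the central complex, the ring around the mushroom body peduncle and their lateral junction. All are bigger in males and beat the familiar glomeruli. Add the pars intercerebralis region, then test yourself blind on the other half before tackling the rest.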